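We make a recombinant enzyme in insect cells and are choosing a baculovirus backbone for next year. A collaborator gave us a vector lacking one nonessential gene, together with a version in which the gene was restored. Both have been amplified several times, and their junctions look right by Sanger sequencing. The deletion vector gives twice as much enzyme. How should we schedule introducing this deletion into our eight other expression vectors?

Put one check at the head of the schedule, because the rollout only pays if the deletion causes the gain. Plaque picking and amplification can leave supposedly matched vectors with a dozen or more protein differences that junction reads never reach. How often this happens is unknown, so test your own pair.

1. Stop amplifying, and sequence the entire genomes of the two stocks used for the yield measurements, plus their parent if available.
2. Map all reads to the same reference. Confirm the deletion's ends, look for substitutions, indels, other deletions and foreign DNA, and note unresolved repeats.
3. List each variant's coding effect and its frequency, which is supporting reads divided by total reads at that position. Middling values suggest a mixture.
4. Compare the two lists. Unshared variants matter most, since shared ones cannot alone explain the gain.

If the deletion is the sole difference, start converting the other vectors. If not, rebuild both from one clone, resequence them and remeasure yield first. Meanwhile, describe the doubling as a difference between stocks verified only at the target, with other mutations not excluded.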